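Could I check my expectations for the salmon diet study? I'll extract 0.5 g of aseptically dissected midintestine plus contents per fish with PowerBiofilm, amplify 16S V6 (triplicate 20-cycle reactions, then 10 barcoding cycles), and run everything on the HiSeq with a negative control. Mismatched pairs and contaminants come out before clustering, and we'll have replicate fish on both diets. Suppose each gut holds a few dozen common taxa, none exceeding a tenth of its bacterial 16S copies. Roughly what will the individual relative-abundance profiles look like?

Expect fairly even profiles, with a few dozen taxa per fish, mostly at a few percent each, the largest around a tenth or somewhat above, and a tail of rare sequences. Could a chance artifact make one look dominant? That would need an early PCR jackpot from very few templates, and half a gram of gut with contents should supply plenty. Triplicate reactions average out that randomness too. Sequencing errors mostly scatter reads into rare variants, which your mismatch filter largely removes, and the negative control helps identify contaminants. Primer bias will shift individual shares, and rankings will vary between fish, but no single taxon should take over a profile.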